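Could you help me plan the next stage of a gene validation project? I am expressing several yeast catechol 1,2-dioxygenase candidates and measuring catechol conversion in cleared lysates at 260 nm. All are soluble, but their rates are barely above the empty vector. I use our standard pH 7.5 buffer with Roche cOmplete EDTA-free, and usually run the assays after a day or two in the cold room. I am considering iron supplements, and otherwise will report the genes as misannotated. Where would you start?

Working enzymes can give rates like yours when they are extracted with cOmplete EDTA-free, which can take away almost all their activity. Crude extract may also lose about half its activity in a day in the cold. The evidence covers only one yeast enzyme, so test yours as follows and treat the current results as undecided.

Grow new cultures and halve each pellet. Lyse one half cold at pH 7.5 without cocktail or EDTA, and the other in your usual buffer. Desalting old samples is no substitute, because the inhibition may not be reversible.

Assay both at once, unfrozen, with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. Include a known-active control and subtract the empty-vector slope.

Next, return cocktail to a portion of the clean lysate, reproducing your earlier dose and contact time, and hold an untreated portion alongside it. If leaving it out reveals activity and putting it back lowers it, call the gene functional.

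Iron supplements would leave the suspected cause in the tube. Save iron loading, tag position and other substrates for candidates that stay silent in fresh, clean lysate.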